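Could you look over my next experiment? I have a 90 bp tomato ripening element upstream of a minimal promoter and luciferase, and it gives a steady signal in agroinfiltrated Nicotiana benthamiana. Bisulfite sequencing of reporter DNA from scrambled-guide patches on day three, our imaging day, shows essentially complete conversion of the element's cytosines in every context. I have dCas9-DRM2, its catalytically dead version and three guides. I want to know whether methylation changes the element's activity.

Go ahead with the methyltransferase. That approach can mislead when the leaf has already methylated the incoming element, because little remains to be added and a demethylase is needed to expose the response. Your cytosines convert completely on imaging day, so the element is unmethylated and a demethylase would have nothing to remove.

1. Use the guides one at a time, making sure that one lies centrally, since editing may be local.
2. Within each leaf, pair targeting and scrambled guides with active DRM2, dead DRM2 and dCas9 alone.
3. Include a minimal-promoter-only reporter and a methylation-independent element. Neither should respond.
4. For each plant, calculate R = (targeting/scrambled with active DRM2) ÷ (targeting/scrambled with dead DRM2). Test log R against zero across plants.

An R below one means that methylation represses the element, and an R above one means that it supports activity. A similar shift without an active enzyme suggests a binding effect. Sequence the targeted patches too, because a flat signal is informative only if DRM2 really added methylation.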